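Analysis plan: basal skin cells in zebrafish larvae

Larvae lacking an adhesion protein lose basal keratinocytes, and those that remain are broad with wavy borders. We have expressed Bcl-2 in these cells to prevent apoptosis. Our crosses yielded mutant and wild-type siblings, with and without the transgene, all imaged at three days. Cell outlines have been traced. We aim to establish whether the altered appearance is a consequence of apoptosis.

An apoptosis inhibitor can change morphology by itself. In Drosophila intestinal stem cells, DIAP1 alone can increase area, and larger cells are more convoluted regardless of genotype. Comparing protected mutants only with wild type could therefore mistake an inhibitor effect for a persistent defect. The fly evidence is limited and does not cover Bcl-2 or fish, so we will test both effects here.

1. After verifying that Bcl-2 reduces cell loss, we will compare areas across all four genotypes. Only enlargement beyond Bcl-2-only siblings will support independence from apoptosis. Equal enlargement will be called inconclusive.
2. We will plot form factor (4π × area/perimeter²) against area and calculate Spearman correlations by genotype, using aspect ratio to identify elongation.
3. If areas differ and shape tracks area, we will select a shared range containing similarly sized cells.
4. Within it, Mann–Whitney tests on larval medians will compare Bcl-2 mutants with Bcl-2-only siblings for persistence, and with unprotected mutants for rescue.

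We will report cell counts, alternative cutoffs and unadjusted results.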